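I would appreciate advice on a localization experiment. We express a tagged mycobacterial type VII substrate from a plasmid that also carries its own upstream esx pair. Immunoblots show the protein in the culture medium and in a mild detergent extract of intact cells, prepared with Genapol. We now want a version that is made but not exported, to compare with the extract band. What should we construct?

Construct the same plasmid without the two esx genes, preserving the promoter, the substrate's ribosome-binding site and its unaltered, tagged gene. Mutating the secretion motif can stop release without reducing detergent extractability, whereas losing the pair can stop both.

Evidence for this is limited to one protein, so compare whole cells, medium, extract and extracted pellet from both strains, including lysis and native surface markers. Your control is valid when the cells still contain readily detectable substrate and both outside fractions lack it. Empty medium alone is not enough.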